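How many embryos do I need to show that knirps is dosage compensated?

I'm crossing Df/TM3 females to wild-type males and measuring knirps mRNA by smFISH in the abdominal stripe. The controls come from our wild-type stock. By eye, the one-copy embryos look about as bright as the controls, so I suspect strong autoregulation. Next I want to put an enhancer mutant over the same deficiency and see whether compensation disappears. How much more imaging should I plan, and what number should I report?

Spend the microscope time on the reverse cross first. Your groups have different mothers, and no number of embryos will fix that. A Df/TM3 female may lay different eggs because of the other genes she lacks, or possibly because of the balancer. That can elevate even a strictly zygotic transcript, enough for recovery of about half the loss to look like full recovery. Treat your present impression as provisional.

1. Check the breakpoints in FlyBase and note any deleted genes with maternal functions.
2. **Mate Df/TM3 males to females from your control stock.** Their one-copy embryos, compared with your wild-type controls, give the number to report, because the maternal genotypes match.
3. Keep your current cross going in parallel to measure how much the carrier parent matters.
4. Do the enhancer mutant both ways as well, matching the control mothers to the females you mate with Df males. Using Df mothers throughout helps you compare genotypes, but a mutant with no compensation could still appear to retain some.
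5. For each direction, calculate R = mean one-copy signal / mean two-copy signal. The compensated fraction is 2R − 1.
6. Bootstrap embryos for intervals on each ratio and on their difference. The widths will tell you whether you need more imaging.
7. If the directions match to a useful precision, say so. If they don't, publish both and base your claim on the Df fathers.

Two other controls are useful, but neither replaces step 2. An RNA-positive, protein-null allele should give R near 0.5 if feedback is required, yet it can do so despite a maternal effect. Two-copy siblings share the mother, but they cancel her influence only if it scales both classes equally.

This effect has been characterized for very little beyond one gene and one deficiency. Yours could shift expression either way or leave it alone, which is why you need to measure it directly.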